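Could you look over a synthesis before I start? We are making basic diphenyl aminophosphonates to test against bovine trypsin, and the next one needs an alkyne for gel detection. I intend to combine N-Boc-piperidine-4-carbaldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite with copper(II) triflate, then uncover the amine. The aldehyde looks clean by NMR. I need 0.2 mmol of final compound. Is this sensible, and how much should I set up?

Your route is sensible. Boc causes trouble in this condensation with open-chain lysine and ornithine precursors. Mono-Boc aminopentanal closes onto its own aldehyde, and the doubly protected version gives 5% or less, possibly because the Lewis acid strips one Boc. Those chains are better carried through as azides. Your nitrogen is already in a piperidine ring and has no hydrogen once protected, so it cannot cyclise that way. Keep the Boc group.

Stir roughly equimolar aldehyde, carbamate and phosphite with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Purify the product, then remove Boc with trifluoroacetic acid in dichloromethane. Confirm by NMR and mass spectrometry that the salt retains its alkyne and both phenyl esters.

Expect roughly 30–50% from the condensation. That estimate rests on few examples, so try both steps on a small portion. To set the scale, divide the amount required by the product of the fractional yields. Assuming 0.30 for condensation and 0.80 for deprotection, you need 0.2/(0.30 × 0.80), or about 0.85 mmol of aldehyde.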